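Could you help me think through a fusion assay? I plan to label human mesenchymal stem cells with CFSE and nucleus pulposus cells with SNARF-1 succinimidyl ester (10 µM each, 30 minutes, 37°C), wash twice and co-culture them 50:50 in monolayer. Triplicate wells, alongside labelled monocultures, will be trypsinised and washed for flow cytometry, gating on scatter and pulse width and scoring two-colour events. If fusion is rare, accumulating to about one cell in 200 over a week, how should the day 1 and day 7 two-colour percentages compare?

Day 7 should be higher, but both percentages will be small. If fused cells accumulate steadily, expect roughly 0.1% on day 1 and 0.5% on day 7, each on top of a background of stray two-colour events. Trypsinisation, washing and pulse-width gating will remove most doublets, and the remainder contribute on both days, so the difference is more informative than the ratio. Collecting 50,000 cells per well gives about 250 fusion events on day 7, enough to count reliably.

Could the labels fade enough over a week to hide the rise? Both dyes attach covalently to cell proteins and, after an early drop, dim mainly through division and protein turnover. These cells divide fairly slowly, perhaps two to four times in a week, giving roughly 4- to 16-fold dilution. Staining at 10 µM should leave them distinguishable from unlabelled cells, although SNARF-1 has less margin than CFSE. Set each day's gates and compensation with your matching monocultures, and you should see a modest increase of around 0.4 percentage points.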